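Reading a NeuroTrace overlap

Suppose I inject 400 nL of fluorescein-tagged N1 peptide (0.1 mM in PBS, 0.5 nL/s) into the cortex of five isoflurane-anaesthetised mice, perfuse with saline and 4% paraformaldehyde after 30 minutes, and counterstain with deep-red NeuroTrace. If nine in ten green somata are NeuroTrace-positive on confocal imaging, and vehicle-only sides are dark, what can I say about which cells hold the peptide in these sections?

NeuroTrace is a Nissl stain that strongly marks neuronal cell bodies, and its deep-red signal is well separated from fluorescein. The dark vehicle sides argue against autofluorescence or injection damage as the source of the green signal. A peptide entering cells might make them leaky or alter their synaptic input, which would matter for recordings. Here, though, you are identifying fixed cells, and such changes would not turn a glial cell into a neuron within 30 minutes. You can say that the somata holding the labelled peptide in these sections are predominantly neurons, about 90% by NeuroTrace overlap, with the remaining tenth unidentified.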